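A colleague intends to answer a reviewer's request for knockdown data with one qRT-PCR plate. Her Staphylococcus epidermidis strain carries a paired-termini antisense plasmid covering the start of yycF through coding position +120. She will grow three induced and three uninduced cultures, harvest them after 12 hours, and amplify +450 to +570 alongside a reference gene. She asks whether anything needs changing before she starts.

The primer position needs changing most. In this system, the signal under the antisense can fall something like a hundredfold while the rest of the gene reads almost normally. Her plate could tell the reviewer that a working construct does nothing.

She should add a primary pair that crosses +120. My first try would be +30 to +50 for one primer and +175 to +195 for the other. With the outer site missing from the construct, neither the plasmid nor its transcript can amplify exponentially. She should confirm this with a plasmid-only well, and use empty-vector cultures to show that inducer itself leaves the signal alone.

Her original pair should stay, joined by a pair in each subsequent operon gene. She also needs an earlier harvest, around 6 hours, because apparent knockdown can weaken within hours.

For every amplicon and time, she should subtract reference Ct from target Ct, then subtract the uninduced value from the induced value to obtain ΔΔCt. Each gets its own bar showing 2^(−ΔΔCt).

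Labs have had mixed outcomes with this, so she needs her own comparison of the two yycF positions. Both should be run on induced RNA, uninduced RNA and equal amounts combined before reverse transcription. Even if the induced sample contributes almost nothing, the combination should give about half the uninduced signal. A reading well below the linear average exposes interference.

If only the front of the gene drops, one could suspect that the message gets snipped and its back end hangs around. I wouldn't put money on that over an intact message, with antisense jamming both translation and the assay. Her reply should claim reduced signal without equating it to lost protein.

Interference, or no decline at either position, would mean answering the reviewer with protein or activity data. She should order the extra primers and add the early harvest before growing anything.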